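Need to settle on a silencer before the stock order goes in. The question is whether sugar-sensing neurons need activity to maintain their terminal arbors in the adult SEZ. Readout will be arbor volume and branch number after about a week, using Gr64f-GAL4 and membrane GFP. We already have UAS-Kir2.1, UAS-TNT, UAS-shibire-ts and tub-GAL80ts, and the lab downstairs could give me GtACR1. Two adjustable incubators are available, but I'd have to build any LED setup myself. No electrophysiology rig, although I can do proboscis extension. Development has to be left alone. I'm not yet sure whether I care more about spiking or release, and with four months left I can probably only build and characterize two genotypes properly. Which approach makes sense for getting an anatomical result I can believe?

I'd use Kir2.1 with tub-GAL80ts. It suppresses spiking and therefore evoked release, which suits a general question about activity. Build Gr64f-GAL4, membrane GFP and GAL80ts with and without UAS-Kir2.1, in matched backgrounds.

Before ordering, check whether your Kir2.1 is GFP-tagged, as the common version is. That extra signal would bias arbor measurements, so use a red membrane reporter, or mCD8::GFP stained with anti-CD8 in a separate channel.

- Rear at 18°C, then shift both genotypes to 29 to 30°C for seven days, starting three to five days after eclosion. Keep siblings at 18°C.
- Test proboscis extension to 100 mM sucrose after overnight starvation with water, using separate flies before induction and on days two and seven. It should start normal and fall only with Kir2.1.
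- Image about 15 brains per genotype, of one sex and from three crosses, on days two and seven, and score blind. GAL80ts also suppresses the reporter, so day two is roughly your earliest baseline.
- Count labellar cell bodies to distinguish retraction from cell death.

TNT is the better choice if release becomes the question, and your fallback if Kir2.1 kills cells or silences poorly. It can damage adult olfactory axons, and although taste neurons may differ, I'd use the mildest effective induction and check for beading or fragmentation. I'd skip shibire-ts because a week of disrupted endocytosis could itself change arbors, and GtACR1 because you would have to build and validate week-long illumination.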